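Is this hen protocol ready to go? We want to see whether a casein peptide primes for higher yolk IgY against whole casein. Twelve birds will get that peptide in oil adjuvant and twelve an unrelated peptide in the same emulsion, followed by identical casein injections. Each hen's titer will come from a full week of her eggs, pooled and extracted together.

Egg-to-egg variation would be most people's concern, but your weekly pools average it down.

The weak point is that your negative control contains an ingredient the animal may react to. When a yardstick can itself shrink, anything measured against it can seem to have grown. If the unrelated peptide blunts the hens' response to casein, you'll credit the casein peptide with a boost it never gave.

Mice primed with an unrelated peptide can end up with roughly threefold less antibody to a subsequent protein, even when that peptide lacks homology and initially seems nonimmunogenic. This rests on little evidence, and in hens it is only a possibility to check.

Before starting, add twelve birds primed with the emulsion alone, housed alongside the rest and given the same casein schedule. Compare log10 titers across all three groups with Tukey intervals. Priming has worked only if the casein-peptide hens exceed both other groups. If they match the emulsion-only birds and the unrelated-peptide birds trail, report that the control suppressed the response.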